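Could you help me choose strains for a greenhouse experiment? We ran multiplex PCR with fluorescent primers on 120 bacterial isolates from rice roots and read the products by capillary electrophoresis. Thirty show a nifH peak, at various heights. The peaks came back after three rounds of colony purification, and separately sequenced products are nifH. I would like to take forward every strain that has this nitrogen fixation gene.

Measure nifH copies per genome before choosing. Your instrument reads endpoint products, so template thousands of times scarcer than a resident gene can still give a peak. Colony purification may not clear that template, and sequencing the product cannot tell you whose it is.

1. Quantify nifH and a single-copy chromosomal gene by qPCR against quantified standards, alongside a verified carrier, a noncarrier and an extraction blank.
2. Advance strains whose nifH-to-reference ratio is about 1 or higher.
3. Set aside those near or below 0.001, which is an unvalidated guide.
4. Settle doubtful strains by genome sequencing.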